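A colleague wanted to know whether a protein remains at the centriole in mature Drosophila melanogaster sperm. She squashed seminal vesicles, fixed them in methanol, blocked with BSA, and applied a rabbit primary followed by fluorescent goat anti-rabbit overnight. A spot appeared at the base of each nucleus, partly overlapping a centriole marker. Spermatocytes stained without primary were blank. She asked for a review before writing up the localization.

The spot cannot yet be assigned to her protein. Most goat and donkey IgG secondaries label this region of mature sperm by themselves. That signal partly overlaps real centriole markers, and earlier stages can look clean, so neither of her checks excludes it. Changing the dye or trying another ordinary secondary is unreliable.

She should repeat the staining, above all changing the detection reagent and running controls on mature sperm.

1. Detect the rabbit primary with an alpaca VHH nanobody or chicken IgY secondary. If a chicken primary is available, label it directly or use an anti-IgY VHH, since goat anti-chicken is still IgG.
2. For direct labeling, start with 2 mg/mL carrier-free antibody in 0.1 M bicarbonate, pH 8.3. Add a tenfold molar excess of NHS-ester dye for one hour, then desalt. Expect a dimmer signal.
3. Incubate fixed, blocked squashes with the fluorescent reagent overnight at 4 °C. Give three five-minute washes in PBS with 0.1% Triton X-100, then three in PBS. Counterstain DNA and mount.
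4. Stain mature sperm with each secondary alone, keeping incubation and imaging identical. For direct labeling, use nonimmune IgY matched for concentration and dye load. Accept only a reagent and dilution that leave the nuclear base blank.
5. Include matched nonimmune rabbit IgG, because the primary might stick too. Confirm any positive with sperm lacking the target or with a fluorescently tagged protein. Use Poc1B-GFP to locate the mature centriole, which loses most other markers.

The evidence is qualitative and covers few IgY and VHH conjugates, and the benefit of direct labeling is inferred, so her own controls must decide. Because the mechanism is unknown, she cannot assume that serum blocking, shorter incubations or Fab fragments would help.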